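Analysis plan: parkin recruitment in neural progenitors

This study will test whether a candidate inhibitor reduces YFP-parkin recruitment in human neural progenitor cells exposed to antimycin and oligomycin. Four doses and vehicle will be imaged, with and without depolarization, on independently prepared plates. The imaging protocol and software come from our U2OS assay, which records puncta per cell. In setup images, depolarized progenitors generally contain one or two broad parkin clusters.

A quick count could wrongly declare the inhibitor inactive, because partly inhibited clusters may persist in smaller, fainter form. A significant response to depolarization would not exclude this error. We therefore prespecify two primary endpoints per cell: summed cluster area, and the ratio of mean cluster fluorescence to mean fluorescence in the remaining cytoplasm. Segmentation will retain the largest clusters. Cells with none will contribute zero area, be omitted from the ratio, and be reported as a percentage. Endpoints will be summarized by well and compared across plates, with counts as a secondary measure.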